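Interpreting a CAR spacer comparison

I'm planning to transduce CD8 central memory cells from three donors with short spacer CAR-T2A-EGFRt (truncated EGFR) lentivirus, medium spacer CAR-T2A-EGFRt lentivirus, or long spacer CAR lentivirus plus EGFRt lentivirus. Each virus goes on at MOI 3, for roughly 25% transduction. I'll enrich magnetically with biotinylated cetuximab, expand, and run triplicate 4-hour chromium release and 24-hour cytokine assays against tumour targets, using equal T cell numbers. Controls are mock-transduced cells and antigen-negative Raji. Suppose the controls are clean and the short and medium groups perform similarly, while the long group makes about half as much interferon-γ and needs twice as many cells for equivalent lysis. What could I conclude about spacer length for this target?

Let's draw what cetuximab pulls out of each culture. In the short and medium groups, CAR and EGFRt come from one transcript, so nearly every selected cell carries a CAR. In the long group they arrive on separate viruses, and we select only for the marker.

If the two infections are independent at 25% each, about 6% of starting cells get both and 19% get EGFRt alone. After enrichment, only about a quarter carry the long CAR. Permissive cells tend to take up both viruses, so the real figure might be roughly 30 to 50%, but expansion without antigen won't reliably close the gap.

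Is that enough to matter? At equal T cell numbers, we're adding two to four times fewer CAR cells to the long spacer wells. That can account for all of the halved interferon-γ and the doubled cell requirement. Per CAR-positive cell, the long spacer could be equally good or even better. Mock cells and Raji test background and specificity, so they would look clean regardless, and EGFRt purity would look fine too.

We can conclude that all three CARs recognise the target and that short and medium perform similarly in these assays. We can't conclude that the long spacer is worse, because its deficit most likely reflects fewer CAR-bearing cells. We should rebuild it as CAR-T2A-EGFRt and confirm comparable CAR frequency and surface density with a reagent that binds all three, such as labelled antigen. Failing that, we should sort on the CAR itself and compare matched numbers of CAR-positive cells.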